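A difference can be erased while an experiment is still running. I met this twice in today's reading.

Low antibiotic doses shift the bacterial community in fish-tank water, yet soon after dosing stops it can resemble controls again, possibly because water exchange removes drugs and bacteria. Someone sampling only then would overlook the disturbance.

In immunology, T cell receptors are compared through an activation marker, CD69, which builds towards a ceiling. A strong receptor leads at four hours, but a weak one can draw level overnight. The mechanisms differ, but in both cases groups that end alike were once far apart.

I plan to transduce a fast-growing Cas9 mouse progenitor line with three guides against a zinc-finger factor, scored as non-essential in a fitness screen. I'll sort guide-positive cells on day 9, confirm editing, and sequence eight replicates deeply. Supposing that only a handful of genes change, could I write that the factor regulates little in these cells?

I too would be looking once, after ample time for a gap to close. Guide delivery corresponds to the dosing or stimulation, and day 9 to the flushed tank or overnight plate. Unlike the antibiotic, my edit never washes out. But sorted pools include cells with working protein, which might take over, and true knockouts might compensate. Either would make me undercount targets.

The cause is unsettled, but in dividing pools a large response can appear on days 3–5 and vanish by about day 7, even for a non-essential gene. Depth and confirmed editing can't exclude that, so my null would be inconclusive. Since other labs' results are mixed, I need to test my own line. I'll add harvests on days 3, 4 and 5 with time-matched controls, measure frameshifts at each, and look for changes shared across guides and neighbouring days.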